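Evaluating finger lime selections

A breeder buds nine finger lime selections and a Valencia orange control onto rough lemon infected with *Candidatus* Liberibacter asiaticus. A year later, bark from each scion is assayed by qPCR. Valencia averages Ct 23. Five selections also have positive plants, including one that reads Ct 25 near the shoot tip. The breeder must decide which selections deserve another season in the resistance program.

None should be rejected on these readings. Stems on infected roots can be strongly positive although the leaves stay negative and the wood transmits nothing. The probable reason is that qPCR detects imported bacteria, including dead ones.

Classification rests instead on three tests, each also applied to Valencia, after every rootstock is confirmed infected. First, assay midribs and young flush repeatedly, ideally for two years, taking Ct up to 34 as positive and above 36 as negative, with intermediate values suspect. Second, graft two 3–5 cm pieces of apical budwood onto healthy sweet orange, assaying part of each. Tip-prune the recipients at three months and test their leaves at 12 and 24 months. Finally, cut the scion to 5 cm above the union and test new leaves after 30 days, since regrowth pulls bacteria upward.

Reproducible leaf infection or control-like transmission justifies rejection. A stem-positive selection that passes all three tests while Valencia fails is reported as "apparently resistant, with bacterial DNA in stems." Monitoring continues, because the supporting evidence is narrow and low-level infection remains possible.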